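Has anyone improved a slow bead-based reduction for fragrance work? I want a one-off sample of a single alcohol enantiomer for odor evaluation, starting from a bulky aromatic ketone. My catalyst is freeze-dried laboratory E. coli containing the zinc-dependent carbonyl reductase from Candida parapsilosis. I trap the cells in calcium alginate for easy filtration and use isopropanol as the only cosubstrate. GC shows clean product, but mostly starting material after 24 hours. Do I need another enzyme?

Try gelling the beads with zinc before replacing the enzyme. Calcium is the habitual choice, but with Candida parapsilosis itself, fresh zinc beads can push reluctant ketones appreciably further. Your system shares the zinc reductase and the isopropanol recycling, which may make cell survival unimportant. Still, the mechanism is unsettled and transfer to E. coli is untested, so keep a calcium control.

Make one suspension containing about 1.3% alginate and drop equal portions into chilled 2% w/v solutions of the two chlorides. Aim for 1.5–2 mm beads. After 12 hours of hardening, give them three washes with 50 mM Tris, pH 7.5. For each mL of 25 mM Tris, pH 7.0, use 0.3 g beads, with ketone at 10 mM and isopropanol at 4% v/v. Shake at 30 °C and run GC at 2, 4, 8 and 24 hours.

If zinc wins and the enantiomeric excess holds, make your sample with fresh zinc beads. The yeast version loses most of its activity within about half a dozen cycles, but that matters little for one sample.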